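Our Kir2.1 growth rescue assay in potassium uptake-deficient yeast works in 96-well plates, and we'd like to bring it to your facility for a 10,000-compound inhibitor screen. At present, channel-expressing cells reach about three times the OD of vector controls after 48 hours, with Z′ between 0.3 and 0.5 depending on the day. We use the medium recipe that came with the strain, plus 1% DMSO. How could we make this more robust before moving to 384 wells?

I'd start by optimising potassium in the medium, because a threefold window suggests the vector cells are growing too well. Aim for Z′ consistently above 0.5 before transferring.

1. Titrate KCl from 0.5 to 10 mM against both strains and choose the best Z′. Standard yeast nitrogen base already contributes about 7 mM, so use a potassium-free base or arginine phosphate medium.

2. Compare pH 5.5, 6 and 6.5, buffered without potassium, since pH affects background growth and compound entry. Then make one large batch.

3. Standardise the inoculum. Start from frozen aliquots to limit suppressors, wash log-phase cells twice in potassium-free medium, and seed at OD600 0.01 to 0.05.

4. Follow growth curves and read before the Kir2.1 cells plateau, as 48 hours may let the controls catch up. Humidify, avoid stacking plates and resuspend before reading.

5. Compare 0.5% and 1% DMSO, and establish an inhibitor control. CsCl is convenient, whereas barium precipitates with sulfate.

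Then run 384-well control plates at 50 µL on three separate days, with 16 to 32 wells per control. If edge effects dominate, fill the outer wells with medium. If OD remains noisy, try resazurin or an ATP readout.

Budget for counterscreening hits at 100 mM KCl and against a TRK1-rescued strain, since many will simply be antifungal.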